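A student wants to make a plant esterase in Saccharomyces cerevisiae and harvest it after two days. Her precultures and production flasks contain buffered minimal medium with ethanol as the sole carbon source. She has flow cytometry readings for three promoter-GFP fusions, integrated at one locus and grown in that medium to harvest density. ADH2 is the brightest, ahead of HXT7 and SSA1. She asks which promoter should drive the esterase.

**Question 1. When does brightness on ethanol give a misleading promoter ranking?**

It misleads when production takes place in an unfed minimal-medium glucose batch. Cells consuming their own ethanol after the diauxic shift can express roughly thirtyfold less from ADH2 than cells raised on ethanol, possibly because protein synthesis is limited once glucose is gone. SSA1 would be the first candidate for a two-day batch of that kind.

**Question 2. Does that concern apply to her flasks?**

No, it does not. Ethanol is her only carbon source from preculture onward, so the cells never pass through glucose exhaustion. Her reporters were measured in the same state in which the cells will make the enzyme, and she can take the ranking at face value.

**Question 3. What should she build?**

She should put the esterase behind ADH2, keeping the same locus and terminator, and build the runner-up as a backup. She should then compare growth and esterase activity at harvest, since an enzyme may fold differently from GFP or burden the cells more.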